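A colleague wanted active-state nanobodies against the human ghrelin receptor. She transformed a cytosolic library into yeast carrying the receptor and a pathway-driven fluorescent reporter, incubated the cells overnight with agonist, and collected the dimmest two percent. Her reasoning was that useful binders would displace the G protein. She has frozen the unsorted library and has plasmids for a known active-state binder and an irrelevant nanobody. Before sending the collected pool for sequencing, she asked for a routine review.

Sequencing should wait, because nothing yet shows that the desired cells are dim. A coexpressed binder can both compete with G protein and, apparently, chaperone a poorly trafficked receptor to the surface. While the reporter is unsaturated, output fold change is roughly the surface receptor fold change multiplied by the fraction of signaling each receptor retains. Some pairs lose their response, while others gain twofold to more than tenfold with no rise at baseline. Her gate may have excluded her best clones.

She should proceed as follows.

1. Express the known binder and the irrelevant nanobody exactly as the library is expressed, and titrate agonist. Subtract background and divide binder by control, once at zero agonist and once at maximal agonist. This is the measurement that matters most.
2. If the binder inhibits, keep the dim pool. If it enhances, thaw the library and collect the bright tail with agonist. Put the cutoff where benchmark cells are most enriched over controls, relaxed enough to admit twofold enhancers. Without a working benchmark, keep each tail separately.
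3. Sort the bright pool again without agonist, retaining cells at control baseline so that constitutive activators drop out.
4. Retransform candidates. Accept enhancers with unchanged basal output and a reproducible maximal gain of about twofold or more, adjusting for control variability.
5. Compare surface receptor with and without nanobody, for example with a small extracellular luciferase fragment and its partner anchored in the periplasm. Chaperoning predicts that surface and signaling gains track together, with no effect from the irrelevant nanobody.
6. Establish specificity against an unrelated receptor and conformational preference by an agonist-affinity shift.

Support for enhancement is narrow and its mechanism is correlative. The sorting scheme is also extrapolated from single clones. A receptor that already traffics well may show no gain, so she should remeasure for every construct.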